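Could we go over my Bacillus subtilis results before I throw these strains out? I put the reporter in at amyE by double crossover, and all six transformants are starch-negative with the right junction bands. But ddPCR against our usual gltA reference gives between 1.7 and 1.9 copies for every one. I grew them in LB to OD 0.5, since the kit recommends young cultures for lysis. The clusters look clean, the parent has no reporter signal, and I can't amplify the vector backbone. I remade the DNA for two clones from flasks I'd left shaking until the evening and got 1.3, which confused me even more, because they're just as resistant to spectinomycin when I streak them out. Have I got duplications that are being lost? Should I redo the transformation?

Keep the strains, and don't redo the transformation. They are very likely all correct single-copy integrants, and the extra signal comes from chromosome replication.

The amyE locus is fairly close to the origin, whereas gltA is near the terminus. Cells growing rapidly in LB have replication under way almost continuously, so they contain more copies of amyE than of gltA, and 1.7 to 1.9 is quite reasonable. As the culture approaches stationary phase, fewer new rounds start and the ratio falls towards one, which explains your evening value of 1.3. Six independent clones with the same duplication would be surprising, especially with correct junctions and no backbone. Spectinomycin resistance can't distinguish the possibilities, because one copy is enough.

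To settle it, I would do the following:

1. Design a reference assay within about 10 kb of amyE, outside the homology arms of your vector. Both targets will then replicate at almost the same time.
2. Run the reporter against it on the DNA you already have. A single insertion should give about 1.0 in both the OD 0.5 and evening samples. Digest first with an enzyme that cuts within the construct but outside the amplicons, so that any tandem copies are counted separately.
3. Run the new reference against gltA on parent DNA harvested at OD 0.5. A ratio near 1.8 in a strain with no insert demonstrates the position effect directly.

If you would rather avoid a new assay, use a fully stationary culture and expect a value nearer 1.0. Older cultures may still hold partly replicated chromosomes, so a value that stays high would not prove a duplication. Treating with lysozyme for about 30 minutes at 37°C helps older cells lyse.

Only a clone that repeatedly reads well above one against the neighbouring reference needs further attention, in which case use another or check it by long-read sequencing. Meanwhile, freeze two or three clones and carry on with your reporter experiments.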